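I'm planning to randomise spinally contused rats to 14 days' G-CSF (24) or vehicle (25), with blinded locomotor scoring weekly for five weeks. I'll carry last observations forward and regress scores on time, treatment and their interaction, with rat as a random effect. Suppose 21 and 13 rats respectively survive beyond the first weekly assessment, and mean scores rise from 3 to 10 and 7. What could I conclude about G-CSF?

Carrying the last observation forward assumes that a missing subject's score would have stayed about the same. That may be tolerable in a stable condition, but contused rats usually recover substantially over the following weeks without treatment. An animal lost early is frozen near its worst score. Here that happens to 3 of 24 G-CSF rats and 12 of 25 controls, or 12.5% against 48%.

The size of the distortion can be estimated by taking the quoted means to include the carried values and assuming that the lost rats scored about 3. The G-CSF survivors would then finish at (24 × 10 − 3 × 3)/21, or 11.0, and the vehicle survivors at (25 × 7 − 12 × 3)/13, or 10.7. Survivors in both groups gain about eight points, so unequal mortality accounts for essentially the whole three-point gap. The time-by-treatment interaction could still be significant, because the model treats the flat, imputed trajectories as real observations. A random effect for rat does not repair that.

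Comparing only survivors has its own weakness. If G-CSF kept more severely injured rats alive, similar survivor scores could conceal some benefit. With nearly half the controls lost, this selection could matter, but it provides no positive evidence of better recovery.

These results would not show that G-CSF improves locomotor recovery. They would suggest better early survival, about 88% against 52%, which merits its own analysis and a review of causes of death, euthanasia decisions and injury severity. The mixed model should be fitted to observed scores only, with sensitivity analyses for informative deaths, and survival should be reported separately. The locomotor advantage will most likely shrink to nearly zero.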